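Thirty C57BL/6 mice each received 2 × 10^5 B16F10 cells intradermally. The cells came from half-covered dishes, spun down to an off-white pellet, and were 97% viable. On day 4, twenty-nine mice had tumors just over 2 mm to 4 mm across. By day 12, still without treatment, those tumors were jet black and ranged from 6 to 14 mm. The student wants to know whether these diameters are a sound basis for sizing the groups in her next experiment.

Blaming this spread on a faulty culture would throw away a useful estimate of ordinary variation. To see why, consider how a diameter comes about.

Tumor size depends on how many live cells stay in the dermis, how readily they grow, and how the mouse responds. Trypan blue helps set the live dose but says nothing about readiness to grow. That gap matters when B16F10 cultures reach 80–100% confluence, turn dendritic, and pellet black. Such cells can pass a viability test yet give small or missing tumors, and they should be replaced with a fresh thaw.

These cells were sparse and pelleted off-white, so that explanation does not apply. Pale B16F10 cells normally produce black tumors. What remains is variation among injections and animals, which spreads even good batches over roughly 5–15 mm by day 12.

She can therefore calculate the standard deviation, s, of the twenty-nine diameters as usual. Detecting a mean difference d with 80% power at a two-sided 5% level takes about n = 16s²/d² mice per group, plus a few spares for failed implants.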